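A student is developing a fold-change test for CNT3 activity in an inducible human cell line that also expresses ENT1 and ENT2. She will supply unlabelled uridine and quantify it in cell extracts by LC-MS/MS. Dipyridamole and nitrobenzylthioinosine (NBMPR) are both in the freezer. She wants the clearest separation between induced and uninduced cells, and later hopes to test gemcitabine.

1. Why might blocking both ENTs disappoint her?

Dipyridamole can raise the control proportionally more than the induced signal, shrinking the ratio. Trapping of the cells' own uridine is a plausible but untested cause.

2. How should she choose an inhibitor?

She should measure induced/uninduced ratios with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole, then take the highest. NBMPR usually makes a good starting point for uridine.

3. Will that choice carry over to gemcitabine?

She must compare again. Cells contain no gemcitabine of their own, and dipyridamole may give the best ratio.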